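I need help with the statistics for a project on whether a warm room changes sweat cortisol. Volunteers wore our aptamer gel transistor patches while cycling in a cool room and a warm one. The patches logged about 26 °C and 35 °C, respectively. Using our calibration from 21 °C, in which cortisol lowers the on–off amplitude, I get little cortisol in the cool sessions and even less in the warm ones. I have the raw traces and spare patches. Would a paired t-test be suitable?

A paired test may suit, but those concentrations are not yet trustworthy. Cortisol is neutral and evidently signals by refolding the aptamer and changing capacitance. That refolding seems to vary with temperature, so a patch can bind cortisol yet show nothing, or respond in the opposite direction. Your apparent decrease could even be an increase.

Recalibrate first. Hold at least three spare patches, plus nonspecific DNA controls, in artificial sweat at 21, 26, 30 and 35 °C, extending this to cover your logs. At each temperature, record a steady blank ΔV₀ and add ascending cortisol, waiting 15 minutes per step. Keep the sign of R = ΔV − ΔV₀. Where R clearly exceeds controls, fit R = Rmax·c/(KD + c), allowing Rmax to be positive or negative.

Then convert the traces with c = KD·R/(Rmax − R), using the blank and parameters for the logged temperature, and run your paired test. Readings near a null are missing data, and if a whole condition falls there, assay the sweat independently. Reversal is documented only narrowly, so let these calibrations decide.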